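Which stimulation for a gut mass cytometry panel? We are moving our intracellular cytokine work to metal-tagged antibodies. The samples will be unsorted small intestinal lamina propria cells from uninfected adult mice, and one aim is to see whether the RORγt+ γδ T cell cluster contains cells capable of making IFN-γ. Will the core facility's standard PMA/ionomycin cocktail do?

Prime with IL-23 first. That population makes negligible IFN-γ with PMA/ionomycin alone but produces it after IL-23 exposure, and metal tags cannot detect protein that was never made. IL-12 at 20 ng/ml is a weaker substitute, mainly missing cells that make both IL-17 and IFN-γ.

Give the suspension 40 ng/ml IL-23 for 3 hours, then add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin for another 3.5 hours. Stain with your metal panel and annotate the cluster by its capacity under this stimulus.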